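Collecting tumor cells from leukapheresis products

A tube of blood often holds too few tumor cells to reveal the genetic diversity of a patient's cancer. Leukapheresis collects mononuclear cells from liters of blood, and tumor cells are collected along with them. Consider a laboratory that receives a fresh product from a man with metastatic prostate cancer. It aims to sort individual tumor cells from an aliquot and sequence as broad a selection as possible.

Take CD45 out of the exclusion step, whether that step uses beads or a gate. Carcinoma cells can acquire this protein from leukocyte vesicles, so removing everything that bears it can remove cells worth sequencing.

Mark leukocytes with CD3, CD14, CD16, CD19, CD20 and CD56 in a shared lineage channel, omitting CD56 if the cancer has neuroendocrine features. Record CD45 separately. From live, nucleated, EpCAM-positive singlets, collect the lineage-negative cells both with and without CD45.

Deposit lineage-positive, EpCAM-positive events on another plate, because CD3, CD14 and CD16 can also appear on tumor cells. Image these and the CD45-positive cells to exclude doublets, then compare copy-number profiles with the patient's leukocytes before accepting or rejecting them. Tumor cells should show gains and losses, whereas leukocytes stay flat. Sort generously, as more than half may fail sequencing quality control.

This strategy rests on limited evidence from ordinary blood samples. Establish its benefit in leukapheresis products by recording the verified yield of each subset. It will still miss clusters and cells lacking EpCAM.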